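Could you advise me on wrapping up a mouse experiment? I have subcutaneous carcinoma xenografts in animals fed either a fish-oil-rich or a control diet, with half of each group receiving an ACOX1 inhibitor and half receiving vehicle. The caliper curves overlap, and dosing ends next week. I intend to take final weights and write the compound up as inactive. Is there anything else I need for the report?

Measure the surviving cancer across whole sections before calling the compound inactive. With fish oil, ACOX1 inhibition can deplete cancer cells without shrinkage, apparently because fluid, necrosis and possibly stroma fill the space. Weight probably misleads too. How large this bias gets is unsettled, so let your tissue answer.

Document viable burden as your main endpoint now, disclosing that you had already seen the curves. Harvest every arm after the same dosing period. Photograph and weigh the tumors, then bisect, drain consistently and weigh again.

Prepare at least three evenly spaced paraffin levels for pan-keratin, vimentin and nuclear staining, with adjacent H&E. On blinded, complete scans with fixed thresholds, measure keratin-positive cells that have intact nuclei and lie outside necrosis. Divide their area by total tissue area, keeping necrosis and stroma but removing skin, tears and cavities. Multiply by drained weight to obtain each mouse's burden.

Compare drug with vehicle per diet and test the interaction on log burden. Validate the scoring by hand, and retain torn sections, which may represent your best responses.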